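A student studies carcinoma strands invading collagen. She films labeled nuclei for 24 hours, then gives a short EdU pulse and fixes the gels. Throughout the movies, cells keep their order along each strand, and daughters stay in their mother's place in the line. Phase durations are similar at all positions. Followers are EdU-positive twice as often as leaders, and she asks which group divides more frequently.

**What would a hasty correction get wrong?** It would credit leaders with extra divisions. EdU undercounts those when cells replicate behind and overtake their neighbors during G2, a behavior that labs report inconsistently and that needs checking in each system.

**Does that happen here?** It does not, because her cells keep their order. A cell that replicates as a follower also divides as one.

**What should she conclude?** With similar phase durations, the ordinary reading holds, and followers divide about twice as often per cell. She can check this by counting divisions in her existing movies.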